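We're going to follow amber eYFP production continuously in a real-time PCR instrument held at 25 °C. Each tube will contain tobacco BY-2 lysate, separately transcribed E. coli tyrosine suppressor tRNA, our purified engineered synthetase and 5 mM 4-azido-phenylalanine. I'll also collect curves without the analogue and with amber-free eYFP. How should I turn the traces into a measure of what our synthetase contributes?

Add one more set of tubes before you start, containing everything except the synthetase. In BY-2 lysate, that tRNA and 5 mM analogue produce eYFP without added enzyme, and transcribing the tRNA separately does not prevent it. The gap between your curves with and without analogue would include this background, however often you sample it.

Split one master mix, giving half the enzyme and half an equal volume of its buffer. Run these in replicate with your other tubes and a template-free blank. Subtract the blank trace from each curve. At a time chosen in advance, when the reference is well above blank, calculate (C − H)/R. Here C is the complete reaction, H the buffer reaction and R the amber-free reference.

If H stays on the blank trace, your planned comparison will serve. If H tracks C, the question remains open, so titrate the synthetase upward from zero. Where both approach R, begin by trying less tRNA or analogue in that titration. Report as the enzyme's contribution only the gain over H that recurs between runs.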